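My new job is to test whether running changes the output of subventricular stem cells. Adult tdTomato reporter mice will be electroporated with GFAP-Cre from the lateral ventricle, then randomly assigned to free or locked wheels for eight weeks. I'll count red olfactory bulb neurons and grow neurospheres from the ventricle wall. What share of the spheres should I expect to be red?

Surgical injury will be everyone's first concern, but both groups get the same operation before assignment.

What bothers me is that I'm tempted to predict labelling in one rare cell type from overall efficiency. An average can hide a subgroup that is wholly untouched, and that subgroup may supply all the later growth. In young zebrafish, immature pancreatic cells probably dodge a drug-activated killing gene by expressing it too late, and the remnant regrows. My unrecombined stem cells could similarly fill the dish, leaving any effect of running invisible in the red channel.

The size of the gap is something I have to know about this preparation: expect roughly zero red spheres. Probably because of where the DNA enters, label goes mostly to the ependymal layer, and neither the GFAP promoter nor eight weeks gets it into the sphere-forming lineage. I'd see a few red neurons and some temporary 5–10-cell clusters. I have no grounds to hope that running changes this.

I'll propose GFAP-CreERT2 with tamoxifen instead, and size the cohorts from full-sized red spheres in a three-mouse pilot.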